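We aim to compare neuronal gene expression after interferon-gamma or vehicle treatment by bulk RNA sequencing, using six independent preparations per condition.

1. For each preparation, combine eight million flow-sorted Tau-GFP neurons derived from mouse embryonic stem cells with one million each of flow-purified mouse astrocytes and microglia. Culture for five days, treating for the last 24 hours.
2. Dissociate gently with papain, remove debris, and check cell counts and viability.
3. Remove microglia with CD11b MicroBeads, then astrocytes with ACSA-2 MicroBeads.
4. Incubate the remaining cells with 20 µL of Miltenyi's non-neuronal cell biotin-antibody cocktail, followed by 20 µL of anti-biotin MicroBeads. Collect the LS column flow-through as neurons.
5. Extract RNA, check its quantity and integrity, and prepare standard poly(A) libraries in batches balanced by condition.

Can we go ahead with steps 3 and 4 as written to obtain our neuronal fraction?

The flow-through in step 4 contains whatever the antibodies fail to catch, so I first want to know what could be in the dish. With neurons made from embryonic stem cells, I would normally worry about undifferentiated cells and progenitors, which a cocktail designed for brain tissue might miss. Here, though, the neurons were sorted for Tau-GFP before plating, and both added populations were purified. That largely removes the concern, leaving mouse astrocytes and microglia, which these reagents are designed to capture.

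Next I check capacity. Each preparation starts with ten million cells, about what 20 µL of each reagent is meant to handle. The glia may divide over five days, but the neurons should not, and dissociation and step 3 will both reduce the total. The counts in step 2 would reveal any unexpected excess, so overloading seems unlikely.

Could papain or interferon-gamma let glia escape? Papain can clip surface proteins, but gentle papain dissociation is compatible with CD11b and ACSA-2 selection. Treatment matters because glia respond strongly to interferon-gamma, and their transcripts could pass for a neuronal response. However, I expect activated microglia to retain CD11b and astrocytes to remain ACSA-2 positive, and the cocktail gives a second chance to catch both. The overlap between steps 3 and 4 therefore serves a purpose. It will cost some cells, but even modest recovery from eight million neurons should supply enough RNA for standard libraries.

Finally, I consider the handling itself. Dissociation strips neurites and can induce stress genes, so the libraries will mostly represent recently handled cell bodies. Both conditions go through the same procedure, however, and the planned viability and RNA integrity checks should expose any substantial difference in damage.

I am fairly confident that this separation suits these defined cultures. Go ahead with steps 3 and 4 as written.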